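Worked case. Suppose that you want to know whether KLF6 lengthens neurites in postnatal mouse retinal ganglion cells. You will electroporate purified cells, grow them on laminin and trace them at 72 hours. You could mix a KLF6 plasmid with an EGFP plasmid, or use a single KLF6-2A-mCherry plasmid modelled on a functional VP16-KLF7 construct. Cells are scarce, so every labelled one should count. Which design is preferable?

The options differ in whether the thing being tested is altered in order to track it. Linking a marker to a gene gives confidence about which cells carry it, but may reduce its activity. That cost varies from protein to protein, even within a family.

Both options could thus understate growth. With two plasmids, some green cells lack KLF6, an error that staining can measure. At over 90% co-expression, it should cost less than a tenth of the effect. With one plasmid, every red cell might have too little KLF6 activity, and an effective gene could be dismissed.

In rat cortical neurons, the 2A-mCherry design can remove most of KLF6's effect despite suiting VP16-KLF7. The cause is unknown, and a similar loss in mouse retinal cells is only a suspicion. Running linked and untagged KLF6 beside a control would settle it.

With few cells to spare, choose the mixture. Use four parts untagged KLF6, stop codon intact, to one part EGFP plasmid. Substitute EBFP in the same backbone for the control, keeping total DNA equal. Since the cell type is new, confirm elevated KLF6 in green cells by immunostaining, and adjust the ratio if overlap is poor.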